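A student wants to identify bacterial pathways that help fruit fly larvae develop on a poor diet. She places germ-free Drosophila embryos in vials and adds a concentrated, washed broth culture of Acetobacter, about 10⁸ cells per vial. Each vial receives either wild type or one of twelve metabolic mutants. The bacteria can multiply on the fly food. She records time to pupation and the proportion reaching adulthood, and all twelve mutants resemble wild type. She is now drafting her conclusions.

**1. What produces the development she measures?**

Larvae eat the diet, the bacteria that grow on it and the bacteria she added. Those added cells were built from rich broth and may supply whatever a mutant cannot make in the vial. A heavy inoculum could therefore erase a large defect, so she cannot yet call any pathway dispensable.

**2. What should she do next?**

She should retest all twelve from a small inoculum, so that nearly all bacterial biomass forms on fly food. The default for mosquito water is 10³ CFU/mL, but it rests on limited evidence and may not transfer to flies. She should titrate wild type from roughly 10³ to 10⁸ cells per vial, include germ-free controls, and screen at the lowest reliable dose with equal food. The heavy dose becomes a test of rescue.

**3. How can she avoid blaming metabolism for poor bacterial growth?**

She should count CFU in food over time and in washed larvae. Impaired development despite normal counts points toward metabolic support and calls for complementation. Low counts leave the cause open and call for intermediate doses.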